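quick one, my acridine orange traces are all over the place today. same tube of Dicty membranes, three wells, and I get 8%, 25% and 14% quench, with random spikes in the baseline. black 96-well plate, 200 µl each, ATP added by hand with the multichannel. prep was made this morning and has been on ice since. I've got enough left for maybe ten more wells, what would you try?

My best bet is bubbles and uneven mixing from the ATP addition. Bubbles give spikes, and hand mixing easily gives that much spread. Membranes settling or clumping come next, since each well then gets a different amount. A few hours on ice is unlikely to explain it.

Look at the old wells under a lamp first. Bubbles on the surface point to pipetting, while flecks point to clumps. If the spikes start before ATP goes in, they came from loading the plate.

Resuspend the stock gently but thoroughly, then make one master mix of membranes, buffer and dye for four wells, letting it reach reader temperature. Dispense by reverse pipetting, mixing between wells, pop any bubbles with a needle, and wait 5 to 10 minutes for a flat baseline. Add MgATP as 10 µl of a neutralised 20× stock to three wells and buffer to the fourth. Stop at the pipette's first stop, then shake for five seconds. Finish with 10 mM ammonium chloride and use the recovery as your measure of the gradient.

If those agree within a few percentage points, spend the remaining six wells on your experiment. If spikes persist without bubbles, spin out clumps at about 500 g for two minutes, or put what's left in a stirred cuvette. If you do find clumps, check your isolation buffer, as more than roughly 25 mM monovalent salt may aggregate Dicty vesicles. That doesn't hold everywhere, so make half the next prep in low-salt sucrose buffer and compare.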